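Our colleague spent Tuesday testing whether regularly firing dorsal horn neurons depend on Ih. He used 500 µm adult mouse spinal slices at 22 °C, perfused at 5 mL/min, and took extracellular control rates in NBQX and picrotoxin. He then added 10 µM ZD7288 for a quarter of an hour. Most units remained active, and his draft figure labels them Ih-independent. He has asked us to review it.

The label is premature. Under these conditions, ZD7288 can require 70–90 minutes to remove nearly all Ih, so dependent neurons could still have been firing when he stopped. He should extend treatment to 90 minutes, retain the synaptic blockers, and score the final five minutes against control. Because evidence for that duration is limited, the better course is to follow Ih under voltage clamp in equally deep cells at the same temperature and flow. The time when block levels off near completion should become his exposure.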